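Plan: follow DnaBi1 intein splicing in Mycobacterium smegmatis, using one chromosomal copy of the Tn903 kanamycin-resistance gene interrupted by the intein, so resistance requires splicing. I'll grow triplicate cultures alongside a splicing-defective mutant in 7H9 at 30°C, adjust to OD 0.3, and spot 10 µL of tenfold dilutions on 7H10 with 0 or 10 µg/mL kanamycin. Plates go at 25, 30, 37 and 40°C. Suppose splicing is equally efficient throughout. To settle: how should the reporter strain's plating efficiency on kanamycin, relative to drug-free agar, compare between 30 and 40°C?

Plating efficiency here measures whether a cell makes enough active aminoglycoside phosphotransferase to found a colony on 10 µg/mL kanamycin. With splicing equally efficient, a difference between 30 and 40°C would require some other step in resistance to depend strongly on temperature.

The obvious candidate is heat inactivation of the spliced enzyme, which would mimic inhibited splicing. However, the Tn903 marker routinely supports selection at 37 to 42°C, including in mycobacteria. A single, intein-interrupted copy may provide less enzyme than an intact gene, but the drug concentration is also modest. Activity would have to fall below the survival threshold before colony numbers dropped, and roughly tenfold fewer colonies would be needed to shift the series by one spot. Nothing described suggests that the spliced product is so unstable.

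Growth rate is another consideration. Colonies appear more slowly at 30°C, so scoring all plates early could undercount them, especially on kanamycin. However, M. smegmatis grows well at both temperatures, and comparison with drug-free agar at the same temperature removes most of this effect once colonies have developed.

The reporter's relative plating efficiency should therefore be about the same at 30 and 40°C. If splicing supplies ample enzyme, the ratio will be near one at both, with growth reaching about the same dilution with and without kanamycin, although the 30°C plates will need longer. The splicing-defective mutant should grow only on drug-free agar, apart from possible background in the densest spots.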